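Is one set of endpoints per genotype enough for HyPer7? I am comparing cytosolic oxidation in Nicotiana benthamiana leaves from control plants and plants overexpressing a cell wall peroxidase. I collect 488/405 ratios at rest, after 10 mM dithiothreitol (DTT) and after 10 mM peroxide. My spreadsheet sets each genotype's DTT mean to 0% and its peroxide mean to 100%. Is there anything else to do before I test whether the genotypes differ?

That spreadsheet could report that your overexpressor is much more reduced when its resting state is no different. DTT can push HyPer7 towards oxidation in plants with disturbed redox balance, probably by triggering peroxide production. Your zero would then be too high in just one genotype, and its percentages would drop, possibly below zero. A steady DTT signal and an ordinary resting ratio do not rule this out.

The most useful addition is a mock infiltration. Image mock and 10 mM DTT leaves three minutes after treatment, for both genotypes and any other compartment or condition you add. If DTT is not below mock, you cannot use it as that group's minimum.

Then get a second estimate of the bottom of the scale. Co-express cytosolic ascorbate peroxidase (APX), with enzyme-free leaves beside it to show that it works in each background. Use whichever treatment alone consistently gives the lowest ratio as Rmin. Resist adding DTT to the APX leaves, because that can send the ratio back up.

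For Rmax, keep your 10 mM peroxide, but leave out APX, which blunts the response. Image at about three minutes, since the signal can decline within ten. Run 0.1–10 mM in each genotype to make sure you have reached a plateau.

You can now compute 100 × (R − Rmin)/(Rmax − Rmin). Call it an index, as it is not a concentration or a true oxidised fraction.

If nothing gives the overexpressor a valid minimum, compare the maxima. When they agree, use wild-type endpoints for both groups, keep sensor, leaf age and microscope settings the same, and write "wild-type-referenced" on the axis. When they disagree, just express ratios relative to wild-type mock.

Before testing, make sure resting means sit inside the endpoints and any difference shows in the unscaled ratios. This effect has not been widely characterised, so if DTT goes as low as APX in your plants, keep it.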